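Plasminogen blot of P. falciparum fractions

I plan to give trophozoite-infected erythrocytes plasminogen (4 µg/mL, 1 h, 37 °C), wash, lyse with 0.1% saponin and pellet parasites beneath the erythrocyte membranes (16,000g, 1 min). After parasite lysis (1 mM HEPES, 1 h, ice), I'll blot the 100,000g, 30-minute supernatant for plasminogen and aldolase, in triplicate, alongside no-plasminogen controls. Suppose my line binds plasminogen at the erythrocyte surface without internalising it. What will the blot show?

The question is whether plasminogen bound outside the erythrocyte can reach the final supernatant. One route is on membrane fragments. Saponin ghosts mostly layer above the parasites, but some remain associated with them, so the pellet will not be pure. However, 100,000g for 30 minutes sediments ghosts and nearly all their fragments. A substantial fraction would have to escape both separations to give a convincing band, which is unlikely.

A more credible route is dissociation, since plasminogen is a peripheral ligand and could leave residual ghosts during the hour in 1 mM HEPES. Yet it is offered at only about 45 nM, and readily reversible binding will be depleted during washing and saponin treatment. What survives is biased towards tight binding, and low salt does not generally disrupt its lysine-dependent attachment. As a rough illustration, 10% membrane carryover and 10% release would deliver 1% of the bound protein to the supernatant. That could give a trace with heavy loading or long exposure, but probably not a clear band.

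The blot should therefore show parasite aldolase at about 40 kDa in all samples, with little or no plasminogen at about 90 kDa, so treated lanes should resemble the no-plasminogen controls. Surface-bound protein will mainly leave with the discarded membranes or the ultracentrifuge pellet. Removing the ghost layer carefully, washing the parasite pellet and running the membrane fraction as a positive control will make that negative result interpretable. Any faint band should be checked by stripping intact cells with a lysine analogue before being attributed to uptake.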